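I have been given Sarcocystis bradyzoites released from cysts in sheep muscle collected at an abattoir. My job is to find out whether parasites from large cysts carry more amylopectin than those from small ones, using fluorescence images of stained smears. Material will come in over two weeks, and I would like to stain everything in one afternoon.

The choice that matters most comes on collection day. My instinct is to put the smears in freezer-cold methanol, but that habit comes from glycogen, which can wash out in water. Amylopectin forms insoluble granules. In Toxoplasma cysts, methanol fixation and storage at −20 °C mutes periodic acid–Schiff fluorescence while leaving trends recognizable. If that happens here, my weakest parasites could sink into the background.

I will therefore give every smear 30 minutes in 4% paraformaldehyde made in phosphate-buffered saline (PBS), followed by storage in PBS at 4 °C.

On staining day, I will rinse three times in tap water, oxidize in 0.5% periodic acid for 5 minutes, apply 1:10 Schiff reagent for 10 minutes in the dark, and rinse ten times. Both size classes will get the same nonsaturating exposure.

I am borrowing qualitative evidence from another parasite, so I will try both preservation routes on spare smears. I also need an amyloglucosidase-digested smear, which should lose most of its signal relative to a buffer-only partner.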